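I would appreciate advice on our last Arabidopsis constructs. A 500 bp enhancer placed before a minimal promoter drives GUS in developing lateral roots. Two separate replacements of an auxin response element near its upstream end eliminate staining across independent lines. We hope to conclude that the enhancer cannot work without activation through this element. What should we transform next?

Ordinarily you would confirm with another replacement, but every replacement could cause the same local damage that disables the whole enhancer. Instead, cut off that end, including the element's neighbors, and compare with wild type. Reduced staining supports activation.

If staining persists, invert 50–80 bp around the element in normal and mutant versions. Activity in both favors local disruption, though evidence for this test is limited. Truncation might also remove a repressor alongside a true activator. Before rejecting activation, especially without rescue, mutate adjacent sites alone and with your replacement, watching for increased or restored staining.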